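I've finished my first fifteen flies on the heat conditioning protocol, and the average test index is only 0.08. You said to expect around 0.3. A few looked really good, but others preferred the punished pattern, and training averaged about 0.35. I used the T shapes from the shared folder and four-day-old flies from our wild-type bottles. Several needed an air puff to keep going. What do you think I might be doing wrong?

You may be doing very little wrong, but my first suspect is weak punishment. Training at 0.35 is on the low side, as I'd hope for 0.5 or more, and test scores usually come in below training. That said, fifteen flies give a standard error of roughly 0.1, so your mean is still uncertain. Some flies prefer the punished pattern even in good experiments.

Start with the heat. Following the laser safety procedure, check the aim and focus on a mounted fly, compare the power with the last successful setting, and confirm that it switches on in the correct quadrants. A fly should turn out of a heated sector within a second or two. If it lingers despite good aim, raise the power in small steps.

The next possibility is tethering or fly condition. An occasional puff is normal, but repeated stops before any heating suggest a crooked hook, stray glue or hungry flies. Keep chilling brief and let them recover overnight with sugar and water. Stops that begin only with training suggest too much heat.

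If avoidance becomes good but the test stays flat, check that the fly is centered with its head level, then check pattern height. On a black background, patterns at or below eye level can give little memory despite good avoidance, so try centering the Ts 10 to 20° above it. The best height for Ts is uncertain, so compare with your current position in separate flies. On white, don't raise them, as lower may be better.

Then run another twenty, alternating which T is punished and noting pretest preference and puffs. If training stays low, let's each tether half a batch and run them together to separate mounting from the rig.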